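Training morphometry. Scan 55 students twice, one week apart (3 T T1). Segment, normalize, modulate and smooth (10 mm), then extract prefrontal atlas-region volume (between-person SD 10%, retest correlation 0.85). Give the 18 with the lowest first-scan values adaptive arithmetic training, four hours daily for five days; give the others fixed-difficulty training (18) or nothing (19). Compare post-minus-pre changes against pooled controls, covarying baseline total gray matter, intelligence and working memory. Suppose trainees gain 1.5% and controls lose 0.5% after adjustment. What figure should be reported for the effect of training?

What does this volume respond to? It reflects anatomy, but also head position, hydration and segmentation error on the day. By choosing the lowest 18, I select partly for downward errors that won't recur, while the controls are enriched for upward ones. So I need to know what I would see if training did nothing.

The bottom third of a normal distribution averages roughly 1.1 SD below the mean, and the remainder roughly 0.53 SD above it, or about −11% and +5.3% here. With a retest correlation of 0.85, I expect each group to move 15% of the way back toward the mean. Trainees would gain about 1.6% and controls would lose about 0.8%, a gap of roughly 2.4 points. That covers the entire supposed result.

Could the covariates rescue it? Total gray matter, intelligence and working memory mostly capture stable differences between people. They leave the region-specific scan error on which I selected, so I expect most of the artefact to survive.

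I would report no evidence of a training effect: the 2.0-point difference is about what regression to the mean predicts, leaving roughly zero. I would reanalyse with baseline regional volume as a covariate and report that estimate with its interval, which will be wide because the groups don't overlap at baseline. A convincing figure needs randomized allocation.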